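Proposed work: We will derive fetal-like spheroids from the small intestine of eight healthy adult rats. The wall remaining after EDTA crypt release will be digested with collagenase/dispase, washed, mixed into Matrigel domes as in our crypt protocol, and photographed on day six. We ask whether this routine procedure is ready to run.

Review: A seeding method for crypts is being applied to enzyme-released cells, which will never get to settle on a surface. Such cells can fail to start, perhaps because they need to spread in order to leave quiescence. In adult mice, direct embedding succeeds for only about one animal in three. This is untested in rats, but I suspect that productive animals could be written off as barren.

The mouse remedy, which makes most or all animals productive, is attachment before covering. Please split the first few rat digests between domes and that format. Spread the cells in liquid growth medium on set Matrigel, incubate for one hour at 37°C, remove the liquid, and cover with more gel. Feed both formats identically. If rats share the requirement, the attached cells should yield spheroids more reliably, and the remaining animals should be seeded that way.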